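Inhibitors are supposed to tell us how much a fungus needs an enzyme. Yet in a tolerant strain, two calcineurin inhibitors can both slow growth modestly, while deleting the gene does much more damage. Possibly neither drug gets in, stays in or finds enough binding partner.

Antibodies can mislead in pairs too. Buy two from different suppliers, and both may light up the same wrong band on a protein blot, probably because they recognise overlapping regions. In either case, the second test adds little if it can fail as the first does.

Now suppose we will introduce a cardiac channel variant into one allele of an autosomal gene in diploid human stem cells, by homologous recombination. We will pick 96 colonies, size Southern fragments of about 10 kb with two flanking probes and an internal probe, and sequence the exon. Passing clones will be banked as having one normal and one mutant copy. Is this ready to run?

Ask what those four checks have in common. Each reports which sequences are present near the edit. Anything that leaves that report unchanged fools all four, and their agreement makes us overconfident.

Our probes are like the overlapping antibodies, all inspecting one small region. In mice, targeting can duplicate a stretch reaching beyond the diagnostic restriction sites, keeping a normal copy beside the mutant. We should suspect the same here. The untouched chromosome would hide the extra copy, and we would study the variant against twice the intended number of normal genes.

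So the plan needs an addition, because three correct blots and a mixed peak cannot establish replacement. We can't breed these cells, so we count. Run digital PCR on the exon and a reference locus, in each clone and its parent line. Divide the clone's target-to-reference ratio by the parent's, and double it. Bank clones giving two copies, with normal and mutant at 1:1, and set aside those giving three.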